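How much should one mismatch count? I've been reading about antibodies to the motif that the kinase Akt phosphorylates. They tolerate incomplete motifs, so anyone who admits only exact ones undercounts the sites contributing to a band.

Then there is the tracking of cell clones by their vector insertion sites. Requiring near-identity to the reference genome can remove an abundant clone wholesale, possibly because its flanking DNA differs, and inflate the rest. In both, insisting on a textbook match leaves a tidy, incomplete answer.

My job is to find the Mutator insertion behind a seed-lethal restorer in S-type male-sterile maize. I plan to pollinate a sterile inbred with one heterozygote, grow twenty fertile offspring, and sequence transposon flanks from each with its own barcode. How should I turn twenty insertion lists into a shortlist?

Whatever I choose will eliminate candidates unseen, so it mustn't assume that the true one looks perfect. Requiring twenty of twenty would be my exact motif, and the right insertion could be my missing clone. The resemblance is only in the filtering, because my mismatches may be real absences that need a genetic test.

Only restored pollen works, and new mutations at many loci can restore it, so some fertile offspring may never have inherited my allele. The rate is uncertain, but an illustrative 6% would make a strict filter fail about seven times in ten.

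I'll accept seventeen of twenty, which would retain the insertion about 97% of the time, and keep near misses even beside perfect matches. I'll confirm noncarriers by PCR and cross them to S-cytoplasm heterozygotes for my allele. Normal kernels will excuse an exception, and about half defective will count against the candidate.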